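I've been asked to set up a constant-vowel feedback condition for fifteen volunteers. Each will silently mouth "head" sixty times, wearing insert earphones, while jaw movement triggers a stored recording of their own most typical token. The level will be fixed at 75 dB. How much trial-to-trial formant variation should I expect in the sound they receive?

"Constant" makes me wary, since things declared off often aren't. A potent enzyme can inhibit yeast growth with its gene supposedly switched off, probably because the switch leaks. A real-time formant clamp can similarly leave about half the measured deviation, probably through errors in tracking and filtering each new utterance.

But that requires a varying voice passing through a shifter. Here nobody voices anything, no formants are estimated, and every trial plays the same file. There is no route by which a fresh utterance's deviation could reach the ear.

I expect no formant variation between trials. I'll choose each person's token, set the level and run the condition as written.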